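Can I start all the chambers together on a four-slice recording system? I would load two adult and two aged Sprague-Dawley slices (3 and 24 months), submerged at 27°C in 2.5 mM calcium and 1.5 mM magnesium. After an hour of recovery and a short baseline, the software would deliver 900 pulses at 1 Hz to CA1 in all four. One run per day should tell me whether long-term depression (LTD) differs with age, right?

Running them together is fine, but that run comes too early, since these slices show no LTD 1–3 hours after cutting. One later run is also insufficient. Aged slices give about half the adult depression or less at 3–5 hours, yet the gap largely closes at 5–7. Log each rat's dissection and each train's start, and alternate which age you dissect first so elapsed times balance. Program two runs with fresh slices of both ages, one in each of those windows, and analyze and report each on its own.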